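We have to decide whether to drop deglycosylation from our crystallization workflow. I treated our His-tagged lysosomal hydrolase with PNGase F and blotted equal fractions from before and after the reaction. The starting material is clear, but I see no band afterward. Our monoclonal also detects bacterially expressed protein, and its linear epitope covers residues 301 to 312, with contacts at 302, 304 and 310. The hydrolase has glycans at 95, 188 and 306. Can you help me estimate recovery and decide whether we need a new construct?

Reporting zero recovery could make you abandon a perfectly good preparation. Your epitope spans the glycan at 306, and PNGase F converts that asparagine into aspartate. The resulting charge may prevent detection even though 306 is not a listed contact. The bacterial protein offers no reassurance, because it keeps its asparagine.

Spin both samples and run equal fractions of the supernatants for Coomassie staining and an anti-His blot. Include PNGase F alone, which runs near 35 kDa. A shifted, stained, His-positive band means that your monoclonal has lost recognition. If both blots are empty, examine transfer, and if the stained band is absent too, look for lost protein in the pellet.

Estimate recovery by dividing the treated band's stain intensity by the starting band's, within the linear range. Keep the construct if enough soluble protein remains. EndoH may preserve detection because it leaves the asparagine, but it won't remove complex glycans.

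The charge explanation has little direct support. Comparing antibody binding to asparagine and aspartate versions of the epitope peptide would test it.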